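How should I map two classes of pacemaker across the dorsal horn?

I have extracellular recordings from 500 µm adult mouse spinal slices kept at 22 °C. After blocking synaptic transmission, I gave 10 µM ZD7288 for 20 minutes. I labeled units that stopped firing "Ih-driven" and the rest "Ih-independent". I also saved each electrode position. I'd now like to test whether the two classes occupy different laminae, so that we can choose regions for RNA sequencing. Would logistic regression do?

Best answer: It would, with animal accounted for, but your labels need fixing first. In slices this thick and cool, ZD7288 can take 70–90 minutes to block Ih almost fully. Your "independent" class may contain many dependent cells that were still firing through partial block. Your map could partly reflect where the drug arrived first, and reanalysis cannot recover the missing exposure.

Voltage-clamp a few cells at your usual depth, temperature and flow. Step from −60 to −130 mV for 1.5 seconds, and take Ih as steady-state minus instantaneous current. Follow 1 − I(t)/I(baseline) during wash-in, and use the time at which it flattens near 1.

If you can't patch, repeat the recordings with 10 minutes of baseline, 30 of synaptic blockers, and 90 with ZD7288 added. That duration rests on little evidence, so treat it as a starting point. Label a unit inhibited if its rate in the final five minutes is at most 20% of its rate just before ZD7288.

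Include equally long vehicle runs and check waveforms, then fit your regression. Call the class "ZD7288-sensitive", since long applications can affect other channels.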